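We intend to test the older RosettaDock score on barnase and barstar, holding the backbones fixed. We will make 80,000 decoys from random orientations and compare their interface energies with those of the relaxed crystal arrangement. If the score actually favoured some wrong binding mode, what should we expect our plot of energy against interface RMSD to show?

The native could easily still appear lowest. Its energy comes from starting inside its funnel, whereas the rival energy is a minimum over whichever poses the search finds. Thus, best rival found ≥ best rival possible, and random starts can leave deeper funnels almost unsampled. A native win therefore fits either a sound or a faulty score.

Tighten that bound with the whole ReplicaDock protocol, or with cheaper ZDOCK, which reveals slightly fewer funnels. Refine competitors and native identically. Since both searches can miss basins, award at most a provisional pass, and only after running one.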